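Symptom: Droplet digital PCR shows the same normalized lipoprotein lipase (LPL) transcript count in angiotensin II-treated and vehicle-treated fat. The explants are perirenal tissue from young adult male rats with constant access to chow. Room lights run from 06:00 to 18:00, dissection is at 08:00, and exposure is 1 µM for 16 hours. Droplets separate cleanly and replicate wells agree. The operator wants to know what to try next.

Likely cause: The fat may have been harvested too early. Suppression appears to depend on phospholipase C β4, which is abundant from about the middle of the light phase until dark. Even in fed rats, fat taken at lights-on or mid-dark shows no detectable response, and overnight culture does not rescue it. Two hours after lights-on is untested and close to an unresponsive time.

Remedy: Repeat with euthanasia at 12:00, six hours after lights-on, leaving chow available throughout. Evidence for this window is limited, so confirm it by comparing treated-to-vehicle ratios from 06:00 and 12:00 harvests.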